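How far would you trust a label outside the conditions in which it earned its reputation? The antibody CC1 identifies the cells that insulate nerve fibres. A day after spinal cord injury in mice, for unknown reasons, it can stain nearby neurons too, whose proteins then get attributed to the insulating cells. Uninjured controls reveal nothing amiss. Specificity, you see, depends on the tissue and its state, which brings me to your plan.

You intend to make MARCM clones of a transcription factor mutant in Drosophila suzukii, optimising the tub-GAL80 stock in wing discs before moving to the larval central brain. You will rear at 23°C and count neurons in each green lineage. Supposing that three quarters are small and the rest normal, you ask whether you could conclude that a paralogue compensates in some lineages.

Your discs correspond to the uninjured cord, and your normal lineages may correspond to the misidentified neurons. In melanogaster, central brain neuroblasts often turn off an intact tub-GAL80, and their descendants glow while remaining heterozygous. Wing discs rarely do. I can only suspect this in suzukii, but you might be invoking a paralogue for cells that still have the original gene.

The spinal cord problem calls for another cell-type marker. That won't help you, since true and false clones are the same cell type, and a second UAS reporter would light up both. Stain for the transcription factor itself, and call each genotype blind to clone size. Also count clones per lobe in unshocked siblings on the same food, including lobes with none, and divide by the induced count. If that ratio approaches a quarter, your result would be compatible with full penetrance. Pursue the paralogue only if verified mutant lineages still look normal.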